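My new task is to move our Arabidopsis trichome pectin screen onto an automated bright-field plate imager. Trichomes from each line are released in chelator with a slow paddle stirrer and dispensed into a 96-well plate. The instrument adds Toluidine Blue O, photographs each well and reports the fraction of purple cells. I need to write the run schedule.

I will program a one-hour dark hold in 0.01% dye, staggering additions so that every well gets equal exposure. Five minutes suits vortexed trichomes, but stirred ones color slowly, probably because their walls are undamaged. Early images would make the software flag cells that contain pectin as negative. Since the hour is not an optimized figure, I will first image a pilot plate at 5, 30, 60 and 120 minutes and set the delay where every line has plateaued. Pale wells get more time before anyone infers missing pectin.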